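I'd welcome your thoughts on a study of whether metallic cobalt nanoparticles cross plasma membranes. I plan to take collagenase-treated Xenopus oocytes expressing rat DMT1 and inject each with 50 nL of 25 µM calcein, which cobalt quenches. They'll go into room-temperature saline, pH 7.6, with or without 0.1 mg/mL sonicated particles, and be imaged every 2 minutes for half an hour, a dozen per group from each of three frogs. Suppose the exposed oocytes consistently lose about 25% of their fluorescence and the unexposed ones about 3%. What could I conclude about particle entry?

You could conclude that exposure quenches calcein, most likely because cobalt reaches the cytoplasm, but you could not conclude that particles crossed the membrane. Ions released in the bath could account for the whole 22-point difference.

Metallic cobalt corrodes in aerated saline, and sonication tends to speed the release of Co²⁺. Your suspension contains about 1.7 mM total cobalt, so just 1% dissolution would give 17 µM, in the range where DMT1 transports it well. You have therefore supplied both a likely source of ions and an efficient route in.

Could pH 7.6 close that route? DMT1 works best in acid, but it retains some activity near neutrality, and very little is needed. Each oocyte holds only 1.25 pmol of calcein, so the extra quenching corresponds to roughly 0.3 pmol of bound cobalt. Spread over half an hour, that is equivalent to a current well below a nanoampere. Even allowing for much more cobalt being taken up by cellular ligands, residual DMT1 activity could plausibly supply it, and native pathways might contribute too. Your unexposed oocytes account for bleaching and dye leakage, but they never encounter dissolved cobalt.

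I would age a suspension for the same period, remove the particles by ultrafiltration, and measure cobalt in the filtrate. Then compare the whole suspension with that filtrate and with a matched concentration of cobalt chloride, in both expressing and non-expressing oocytes. The non-expressing cells are the better system for your question.

If the filtrate reproduces the loss, there is no need to invoke particle entry. If the suspension quenches substantially more, particularly in cells that barely respond to cobalt chloride, entry becomes plausible. Particles settled on the membrane could still raise the local ion concentration, so establishing that they cross would take electron microscopy with elemental identification of particles in the cytoplasm.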